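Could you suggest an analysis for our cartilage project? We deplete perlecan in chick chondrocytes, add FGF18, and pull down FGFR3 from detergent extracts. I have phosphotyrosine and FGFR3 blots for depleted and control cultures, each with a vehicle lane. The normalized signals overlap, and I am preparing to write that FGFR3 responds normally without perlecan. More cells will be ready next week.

These signals arise in two stages. FGF18 first activates receptors on the outside of the cell, and detergent then mixes them with receptors from inside. If perlecan loss changes the exposed share, fewer receptors responding strongly could look just like more receptors responding weakly.

Next week, plate extra dishes of both cultures and leave them unstimulated, since ligand can drive internalization. Label them intact with membrane-impermeable biotin, quench, lyse, and collect the labeled proteins on streptavidin. A sample without biotin should be blank, and cytosolic proteins should stay off the beads.

Obtain three values, each relative to that experiment's control. R is vehicle-subtracted phosphotyrosine per precipitated FGFR3. S is captured FGFR3 over a stable surface protein, such as transferrin receptor. T is FGFR3 in the input. Calculate R × T/S for each replicate, then average, and present it beside R and S as an index of activation per surface receptor.

Support for this approach comes from one other receptor in culture, so let S tell you whether FGFR3 shifts at all.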